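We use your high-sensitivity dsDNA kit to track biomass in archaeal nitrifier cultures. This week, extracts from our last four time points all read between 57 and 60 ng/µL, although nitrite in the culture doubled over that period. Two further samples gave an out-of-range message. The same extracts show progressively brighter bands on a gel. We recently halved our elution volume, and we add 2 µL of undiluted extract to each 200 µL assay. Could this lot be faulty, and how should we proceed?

The lot is probably fine, and your extracts are most likely saturating the assay. At 2 µL, a reading of 60 ng/µL means 120 ng per tube, which is at or just above the top of typical high-sensitivity kits. Halving the elution volume would have pushed concentrations up, and saturation explains the flat readings, out-of-range messages and brightening bands together.

Dilute all six extracts 1:10 and 1:20 in TE or elution buffer, and assay 2 µL of each with fresh working solution and new standards. Keep everything at room temperature and allow two minutes before reading. After correcting for dilution, the two results should agree within about 10 to 15% and rise across the time course. If the 1:20 result is clearly higher, dilute further. You do not need to extract again.

To check the lot, run the high standard as a sample, or better, an independent DNA of known concentration. If that reads incorrectly after fresh calibration, send technical support the lot number and raw standard readings.

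For future runs, dilute routinely or use a broad-range kit. Discard the plateau values and recheck any earlier ones near the ceiling. Report DNA per mL of culture, accounting for elution volume, so the series stays comparable. Smaller elutions can lower recovery, so compare both volumes once on a split sample.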